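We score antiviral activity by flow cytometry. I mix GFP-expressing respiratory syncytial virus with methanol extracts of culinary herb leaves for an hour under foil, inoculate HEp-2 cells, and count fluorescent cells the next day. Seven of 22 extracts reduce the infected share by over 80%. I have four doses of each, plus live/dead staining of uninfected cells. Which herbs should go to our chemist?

The usual choice would be the herbs leaving the fewest fluorescent cells, but that can simply reward pheophorbide A. Traces of this common chlorophyll derivative can disable enveloped viruses despite the foil, whichever instrument counts infections.

Express protection as 1 − (treated infected share / control infected share). Measure each extract's pigment against an authentic standard by HPLC at 650 nm. Then run a closely spaced series of pure pigment through your cytometry protocol three separate times, with identical lighting. Fit P(c) = c^h / (EC50^h + c^h), with midpoint EC50 and slope h.

Multiply extract dose by pigment mass fraction to get c, and subtract P(c) from observed protection. Use the lowest strongly protective, non-toxic dose, diluting whenever the prediction approaches complete protection.

Send your chemist herbs with dose-dependent protection above 80% that beat the prediction by more than the combined measurement and prediction error. Recheck their fractions likewise, remembering that tannins could also explain the remainder.

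Laboratories report mixed results, so let your own curve decide whether this adjustment matters.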